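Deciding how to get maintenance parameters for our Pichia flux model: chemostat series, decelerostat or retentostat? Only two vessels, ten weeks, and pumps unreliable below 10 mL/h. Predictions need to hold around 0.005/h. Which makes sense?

I'd run duplicate retentostats. Pichia's maintenance requirement falls at slow growth, so extrapolating from faster chemostats would overestimate it at 0.005/h.

Use 1 L at 0.025/h, which keeps the pumps at 25 mL/h. Allow a week for setup, about 12 days in chemostat (seven volume changes) and two to three weeks on retention, leaving time for one repeat. Keep the chemostat phases equally long, and inoculate later if equipment isn't ready, since a prolonged slow chemostat may raise Pichia's maintenance and lower its viability on retention. Sample dry weight and viability daily as growth slows through 0.005/h. Count sampling losses and death in the fit and measure biomass composition there too.

Spend any spare weeks on chemostats at 0.05 and 0.1/h to anchor the yield. A chemostat at 0.005/h needs at least 2 L and six weeks for five volume changes. A decelerostat is the fallback without a reliable filter, but hits the same pump limit and lags behind steady state.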